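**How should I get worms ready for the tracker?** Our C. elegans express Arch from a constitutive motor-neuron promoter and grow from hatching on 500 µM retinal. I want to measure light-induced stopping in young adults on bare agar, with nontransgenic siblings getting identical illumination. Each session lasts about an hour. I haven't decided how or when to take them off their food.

**Best answer:** People will worry that the light itself changes crawling, but your siblings control for that.

You will also be using a protein after its dietary cofactor has been removed. That causes trouble when the protein arrives late and finds the supply exhausted. Heat-shock-induced Arch is the example to remember: it takes about 12 hours to become fully effective, free retinal apparently gives out within about 6, and feeding only before induction produces essentially no paralysis.

Your promoter leaves no such gap. Arch is made throughout growth, while the worms are eating retinal, so it is loaded before you pick them, and bound retinal lasts far longer than your session. Prepare them in the ordinary way. Lift adults from the growth plates, let them crawl clear of bacteria for a few minutes, and track them on bare agar.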